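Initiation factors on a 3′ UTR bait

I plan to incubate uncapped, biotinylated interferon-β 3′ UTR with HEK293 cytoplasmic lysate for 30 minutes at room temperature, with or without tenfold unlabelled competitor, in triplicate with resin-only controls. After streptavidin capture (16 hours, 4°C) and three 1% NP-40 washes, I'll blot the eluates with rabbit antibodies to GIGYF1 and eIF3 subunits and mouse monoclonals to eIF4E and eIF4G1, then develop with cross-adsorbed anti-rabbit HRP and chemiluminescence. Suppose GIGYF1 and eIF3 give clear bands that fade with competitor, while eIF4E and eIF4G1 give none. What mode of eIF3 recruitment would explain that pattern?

Let's follow eIF4E and eIF4G1 from the lysate to the image. Both are present in HEK293 cytoplasm. Our bait is uncapped, so eIF4E has no cap to hold, but eIF4G1 can bind RNA or eIF3 and bring eIF4E along. Either could then dissociate during the 16-hour capture or the washes. NP-40 is mild, though, and the surviving GIGYF1 and eIF3 show that the RNA and at least some complexes make it through. Losing a weak partner remains possible, but we can't assume it.

Whatever stays on the beads goes into the eluate, through the gel and onto the membrane. The large eIF4G1 could transfer poorly, but GIGYF1 is large too, so complete loss there is unlikely.

Now we add the antibodies. GIGYF1 and eIF3 get rabbit primaries, while eIF4E and eIF4G1 get mouse primaries. Our only secondary is anti-rabbit HRP, and cross-adsorption removes the antibodies that might have recognised other species' IgG. This is where the trail ends: even if both proteins are abundant on the membrane, they acquire essentially no HRP and give no light. The positive and negative results split exactly by antibody host, and neither the competitor nor the resin-only control would expose that.

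So we can't infer a mode of recruitment from this pattern, because those two blots would be blank whether or not the proteins were bound. We can say that GIGYF1 and eIF3 associate with the bait in a competable way, directly or indirectly. We should reprobe with the mouse primaries and anti-mouse HRP, running an input dilution series and the unbound fraction alongside. If the inputs are strong and the eluates stay blank, recruitment independent of eIF4E and eIF4G1 becomes a reasonable hypothesis. We could then test it by depleting those factors, and separately deplete GIGYF1 to ask whether it brings in eIF3.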